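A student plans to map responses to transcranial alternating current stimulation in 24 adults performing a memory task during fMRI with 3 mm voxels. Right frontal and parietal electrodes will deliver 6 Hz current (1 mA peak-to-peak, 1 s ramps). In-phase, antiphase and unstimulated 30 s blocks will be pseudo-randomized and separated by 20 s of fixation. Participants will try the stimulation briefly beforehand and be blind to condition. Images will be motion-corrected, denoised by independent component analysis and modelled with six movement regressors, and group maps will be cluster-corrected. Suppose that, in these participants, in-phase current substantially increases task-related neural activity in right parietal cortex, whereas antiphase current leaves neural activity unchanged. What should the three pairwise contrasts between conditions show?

Let's ask what the equipment does besides stimulating neurons. The current also makes a magnetic field, which could alter the images in step with our blocks. But a 0.5 mA peak gives roughly 10 nT a centimetre from a lead, shifting resonance by under half a hertz. Displacing a voxel takes tens of hertz, and this field reverses many times per volume, so a sustained false signal is unlikely.

Electrodes and conductive paste can distort nearby signal, but they stay in place in every condition. They would have to obscure the underlying cortex to hide our effect, whereas with MR-compatible equipment their influence is mostly superficial.

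The current can also cause tingling or phosphenes, which might shift attention. At this modest intensity, sensations should be slight, and we have stipulated that antiphase current leaves neural activity unchanged. They are therefore a poor explanation for a substantial, phase-specific response.

We should expect greater task-related BOLD signal in right parietal cortex for in-phase versus unstimulated blocks, a similar increase for in-phase versus antiphase blocks, and no reliable difference for antiphase versus unstimulated blocks. The 30 s blocks and 20 s gaps allow the haemodynamic response to develop and largely recover.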